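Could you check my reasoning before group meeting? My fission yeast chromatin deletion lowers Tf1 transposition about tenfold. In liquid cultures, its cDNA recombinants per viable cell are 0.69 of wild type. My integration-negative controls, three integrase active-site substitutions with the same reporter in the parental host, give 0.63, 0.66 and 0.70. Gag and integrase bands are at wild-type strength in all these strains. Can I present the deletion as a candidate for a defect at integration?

Yes, the direct comparison with your controls is sound. It would mislead if the control lacked integrase protein, as a frameshift does, because the protein promotes recombination even without catalysis. That sets the bar too low for a host mutant that still makes it. Your controls make normal amounts of inactive integrase, so they already show what to expect when only integration fails.

1. Average the controls, which gives about 0.66.
2. Set a cutoff slightly below that, guided by the spread among alleles and replicates. About 0.60 is reasonable if your replicates are tight.
3. Divide the deletion's value by the mean. Since 0.69/0.66 is close to 1, there is no evident shortfall.
4. Show the blots alongside, since a twofold loss of Gag or integrase would have excluded the strain.
5. Measure mature cDNA by DNA blot, bearing in mind that total cDNA does not establish nuclear delivery.

Present it as a candidate for a late step. Recombination is only a rough guide to nuclear cDNA, and these data do not prove that the host protein acts directly in integration.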